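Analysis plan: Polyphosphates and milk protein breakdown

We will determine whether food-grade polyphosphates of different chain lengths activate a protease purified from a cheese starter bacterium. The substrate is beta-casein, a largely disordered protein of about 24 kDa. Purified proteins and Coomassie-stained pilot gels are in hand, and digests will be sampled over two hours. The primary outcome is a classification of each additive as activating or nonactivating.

We will first label casein with one dye at either extreme terminus, in separate batches, and adopt the end that is cut preferentially. Coomassie staining alone could misclassify an activator, because slightly shortened casein may comigrate with intact protein.

Following free-dye removal and digestion, we will scan complete, unstained Tris-Tricine lanes, including the front. An additive will qualify as activating if any fluorescent product, even a 2 kDa peptide, accumulates above both additive-free and protease-free controls. We will confirm that full-length fluorescence declines alongside it. No product will be excluded for being small.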